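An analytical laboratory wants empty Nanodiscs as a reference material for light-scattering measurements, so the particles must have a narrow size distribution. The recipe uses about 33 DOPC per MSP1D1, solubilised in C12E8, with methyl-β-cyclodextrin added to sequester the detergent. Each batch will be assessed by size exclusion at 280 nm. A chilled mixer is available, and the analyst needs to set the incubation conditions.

The usual choice is any temperature above the lipid's phase transition, which would allow the chilled mixer, but that rule considers only fluidity and ignores speed.

Suppose detergent capture takes a time t(capture), and sharing lipid among scaffolds takes t(exchange). Uniform particles should result when exchange keeps pace with capture. Cyclodextrin makes t(capture) short, while cooling lengthens t(exchange) even in fluid DOPC. Particles are then left with uneven sizes, and the chromatogram shows a lower, broader, earlier peak. Since detergent helps lipid move, waiting after it has gone should achieve little. This is a likely explanation rather than a proven one, and the analyst can confirm the temperature effect with parallel warm and cold batches.

It follows that heat is needed from the moment of addition, but only briefly. Bring the mixture to 30 °C for 5 minutes, then rapidly mix in one mole of cyclodextrin per mole of C12E8, where mM C12E8 = 18.6 × percent (w/v). Maintain that temperature for 10 minutes, or 15 for millilitre batches, before cooling, centrifuging and fractionating.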